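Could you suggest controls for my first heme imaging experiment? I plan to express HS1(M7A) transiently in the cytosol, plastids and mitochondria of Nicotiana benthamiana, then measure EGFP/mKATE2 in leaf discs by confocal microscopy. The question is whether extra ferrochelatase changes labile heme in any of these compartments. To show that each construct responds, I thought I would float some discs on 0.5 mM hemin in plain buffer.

Base your controls on the leaf's own heme synthesis. That hemin bath, with no surfactant, produces no detectable HS1(M7A) response in these discs, even in the cytosol, so you could discard three good constructs.

Give discs 1 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 hours in darkness. This precursor raises labile heme, which quenches EGFP and lowers your ratio. Give others 250 µM gabaculine in PBS for 24 hours to inhibit ALA synthesis and raise the ratio. Compare each with its own buffer. Both treatments work in all three of your compartments.

Labs do get different results with hemin, so test it alongside. Put age-matched discs carrying the cytosolic sensor in 0.5 mM hemin, 1 mM ALA or the respective vehicles for 24 hours in darkness. Include a brief hemin dip, since surface hemin absorbs light. Rinse and image away from cut edges.

Keep hemin if it reproducibly lowers the ratio below both vehicle and dip. If neither compound works, troubleshoot the assay. If only ALA works, proceed with ALA and gabaculine.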